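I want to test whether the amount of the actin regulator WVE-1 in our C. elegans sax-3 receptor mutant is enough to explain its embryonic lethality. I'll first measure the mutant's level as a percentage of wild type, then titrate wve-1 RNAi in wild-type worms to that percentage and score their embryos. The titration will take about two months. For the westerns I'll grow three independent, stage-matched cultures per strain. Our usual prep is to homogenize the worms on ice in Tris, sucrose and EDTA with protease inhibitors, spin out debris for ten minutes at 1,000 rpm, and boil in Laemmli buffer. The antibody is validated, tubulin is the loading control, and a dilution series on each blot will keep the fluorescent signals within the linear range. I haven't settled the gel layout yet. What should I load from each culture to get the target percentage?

Your antibody, dilution series and independent cultures should give a reliable measure of whatever reaches the gel. My concern is whether the prep delivers the same share of WVE-1 from both strains. WVE-1 belongs to a complex that associates with membranes and the actin cortex, and SAX-3 is the kind of receptor that helps position it. The mutant could therefore have WVE-1 in a different place without having less of it.

Your buffer has no detergent, and you discard a pellet before adding Laemmli. A spin at 1,000 rpm is too gentle to bring down free complexes or small membrane vesicles, so this is much less worrying than a hard clearing spin. It can still remove large tissue fragments, with their attached cortex, and unbroken embryos. If the strains differ in how much WVE-1 stays with that material, the supernatants will give a distorted percentage. Tubulin would not correct this, since it need not partition with WVE-1, and replicates would simply repeat the bias. The error may be small, but RNAi lowers the total amount, and you would spend two months matching a number that might partly reflect extraction.

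The material itself matters as well. Mutant larvae and adults are the individuals that survived embryogenesis, and they may be the ones that had the most WVE-1. Their protein also comes largely from tissues unrelated to the lethal event. Matching stages does not remove either problem, and gravid adults can carry different numbers of eggs. Embryos are the relevant sample, provided you collect them before the mutants arrest, since dying embryos could lose WVE-1 as a consequence of dying.

I would load total, unspun lysate of embryos from each culture, matched at a stage just before the defects appear. Break them directly in SDS sample buffer by sonicating and boiling, and run the three mutant and three wild-type samples together, alongside a dilution series of the wild-type lysate. Check under the microscope that the eggshells have broken in both strains, and prepare the RNAi embryos in exactly the same way later. I cannot say how far your usual prep would have shifted the number, but I am fairly confident that WVE-1 relative to tubulin in these lysates is the right target.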